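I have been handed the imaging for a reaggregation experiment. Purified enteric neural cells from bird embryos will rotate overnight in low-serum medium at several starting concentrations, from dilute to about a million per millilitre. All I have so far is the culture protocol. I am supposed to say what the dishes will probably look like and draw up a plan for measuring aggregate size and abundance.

My first thought is that more collisions make bigger balls. My second is that the poorly adhesive crest cell coat caps them at one size. Both would have me overestimating diameter at the top of this series. I should expect a plateau to around half a million per millilitre, then smaller, far more plentiful aggregates. Perhaps many clusters start at once and run out of cells, though that is untested. Even the trend has narrow support, so I will pilot both ends.

With hardly any division, the cells are just being shared out. At equal volume and packing, my count should scale as concentration × fraction incorporated ÷ mean cubed diameter.

That means the crowded dish decides my objective, probably 20× phase. The dilute dish decides my fields, at least 50 divided by its aggregates per field. Totals will need full tiling.

I must hold time, speed and cell composition steady, and write inclusion rules that keep a separate tally of small or ragged clusters. If size drops across preparations but number fails to outpace input, I will look for dead or free cells.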